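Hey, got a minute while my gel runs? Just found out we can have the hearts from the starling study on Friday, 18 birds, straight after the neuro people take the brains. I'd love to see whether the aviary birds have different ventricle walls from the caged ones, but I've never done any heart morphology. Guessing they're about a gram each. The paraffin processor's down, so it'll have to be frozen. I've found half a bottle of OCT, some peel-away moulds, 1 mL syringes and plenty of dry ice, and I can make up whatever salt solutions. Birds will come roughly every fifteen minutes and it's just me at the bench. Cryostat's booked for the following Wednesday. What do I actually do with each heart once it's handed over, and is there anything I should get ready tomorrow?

Relax each heart and fill it with OCT before freezing, since contraction or collapse distorts wall thickness. Fill sparingly, as even one stroke volume can split the right wall during freezing.

Tomorrow, make PBS with 100 mM KCl and 1:1 OCT/PBS, label moulds, and find blunt needles and extra OCT. The fill below is approximate, so freeze and slice a filled spare if possible, using less if it splits.

- Immediately rinse in cold KCl/PBS for two minutes, then blot and weigh.
- Gently syringe diluted OCT through each atrium, giving each ventricle half its predicted stroke volume, about 0.09 mL per gram of heart.
- Stand it apex up in neat OCT, avoiding bubbles.
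- Freeze in crushed dry ice (chilled isopentane is better, if available) while you start the next.
- Wrap and store at -80 °C.

On Wednesday, cut 10 µm sections at -20 °C, halfway between apex and base, and measure blind. Get body masses from the neuro team, too.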